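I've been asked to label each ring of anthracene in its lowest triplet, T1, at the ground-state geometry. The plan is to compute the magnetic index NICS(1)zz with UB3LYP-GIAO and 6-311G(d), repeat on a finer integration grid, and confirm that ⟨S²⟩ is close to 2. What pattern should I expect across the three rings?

All my checks stay inside one approximation. Whatever error belongs to that choice will come back unchanged each time, so an answer can look settled and still move when the method does. Brain imagers meet this when matching neural network layers to auditory regions: the best layer recurs in new listeners, yet changes with the comparison metric.

My fixed choice is the functional. Which way it errs has to be looked up, and the reason is unknown. In small acenes, UB3LYP puts T1 NICS(1)zz about 10–30 ppm above full π-space CASSCF, even with negligible spin contamination. So I expect three positive rings, and would wrongly call the outer two antiaromatic when CASSCF makes them nonaromatic. The central ring will keep its antiaromatic label.

I'll run state-optimized CASSCF-GIAO in Dalton, with fourteen electrons in fourteen π orbitals, taking only the orbital contribution 1 Å above each ring center. If I can't get the computer time, I'll add UHF-GIAO at the same geometry and basis, since it usually errs the other way. Where modest values straddle zero, I'll give both and write "probably nonaromatic".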